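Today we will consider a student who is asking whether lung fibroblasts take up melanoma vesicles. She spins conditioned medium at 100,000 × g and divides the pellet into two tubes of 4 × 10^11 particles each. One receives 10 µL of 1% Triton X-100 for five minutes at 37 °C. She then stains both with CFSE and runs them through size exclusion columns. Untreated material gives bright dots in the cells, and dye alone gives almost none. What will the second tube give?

Most of you will say darkness, but she should be prepared for much the same dots at much the same brightness. Ask yourselves what an object needs in order to appear in her image. It needs amines for CFSE, enough size to leave the column early, and a tendency to associate with cells. A surviving vesicle qualifies. So does a lump of protein, whether it came from the pellet or formed during lysis. We do not know which usually dominates.

Start with her arithmetic. A microliter of that detergent holds about 10^16 molecules, and a 100 nm vesicle has about 10^5 lipids. She has supplied 10^17 molecules for 4 × 10^16 lipids, or between two and three apiece. That may be too few, so she should explore bigger volumes and longer exposures.

Now comes the essential part: she must look at what she is giving the cells. She should count particles, read fluorescence, and take electron micrographs of both eluates. If bilayers remain, lysis was unfinished. If fluorescent particles remain without bilayers, she should suspect aggregates and consider a density gradient.

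She also needs buffer for autofluorescence, dye alone for carryover, and identically handled unconditioned medium for serum particles. Notice that all three could be dark while aggregates from the melanoma cells shine.

Having started with equal amounts, she doses equal eluate volumes, and includes a dilution series to prove she could detect a big loss. She measures area above a threshold taken from the blanks, leaving out large autofluorescent debris. She subtracts dye-only from each arm, divides treated by untreated, and multiplies by 100. Independent preparations supply the confidence interval.

A low answer supports a detergent-sensitive source. With a high answer, vesicle uptake is still possible, but she can claim only cell-associated CFSE-labeled material. Bear in mind that the direct evidence covers one tumor source, and these safeguards have not been validated.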